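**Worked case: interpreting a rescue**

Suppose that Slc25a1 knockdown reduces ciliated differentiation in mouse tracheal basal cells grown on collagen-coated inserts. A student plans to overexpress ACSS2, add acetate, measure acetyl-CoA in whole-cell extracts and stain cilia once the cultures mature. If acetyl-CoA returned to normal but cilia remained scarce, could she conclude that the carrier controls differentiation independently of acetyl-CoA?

Her argument treats a product delivered by a second pathway as equivalent to the one lost. Cells, however, can make a metabolite near the machinery that consumes it, and an extract averages over all such sites. A normal total may therefore conceal a local shortage.

Here the lost pathway runs from exported citrate through ACLY, and the replacement runs from acetate through ACSS2. If they serve different uses, she could discard a correct acetyl-CoA mechanism.

The conclusion is therefore unsafe. In human airway basal cells deficient in citrate export, ACSS2 with acetate worsens ciliated differentiation, even though the enzyme raises total acetyl-CoA. Distinct pools are the probable explanation, but overexpression could itself be harmful. For mouse cells this is a suspicion to test.

She should vary ACSS2 and acetate independently in control and knockdown cultures. She should also restore citrate, which partly rescues the human cells. If her cells lack the uptake transporter SLC13A5, she must express it, compare cultures with and without citrate, and confirm that intracellular citrate rises. Recovery of cilia with citrate, together with a matching defect after Acly knockdown, would support dependence on citrate-derived acetyl-CoA.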